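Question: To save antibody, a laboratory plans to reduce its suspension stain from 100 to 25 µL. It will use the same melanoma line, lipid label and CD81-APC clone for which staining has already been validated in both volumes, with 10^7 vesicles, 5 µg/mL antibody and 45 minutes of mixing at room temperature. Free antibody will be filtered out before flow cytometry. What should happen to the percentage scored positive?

Model answer: The reaction is being miniaturized while the sample stays the same, leaving less reagent for each particle. This can hide positives even when the reagent seems plentiful, but only where labeling of the particular target is sensitive to volume. CD63 on such vesicles is sensitive, for reasons not understood, and its score can drop about fourfold after this very change.

The target here, though, is CD81. With lipid-labeled melanoma vesicles and this conjugate, its positive percentage is unaffected by moving between these volumes, and the proposed input, concentration and incubation are suitable working conditions for it.

The percentage should therefore stay the same within ordinary variation. The laboratory can go ahead in 25 µL, using 125 ng per tube in place of 500 ng, and gate against its isotype as usual.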